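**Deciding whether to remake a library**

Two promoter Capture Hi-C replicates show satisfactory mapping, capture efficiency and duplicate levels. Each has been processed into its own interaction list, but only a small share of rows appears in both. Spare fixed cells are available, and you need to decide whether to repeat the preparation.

Each list comes from a sparse draw of ligation products, so recurring loops often land several fragments apart. Even sound libraries give exact agreement from under 10% (ChiCMaxima) to around half (GOTHiC), and more agreement does not guarantee better loops.

Before remaking anything, plot distances between each call and its nearest same-bait call in the other replicate. Pick a tolerance from the plot, commonly 20 kb, and recount. Agreement should increase, at the cost of resolving individual enhancers. Evidence across labs is mixed, so inspect overlaid bait profiles for shared peaks.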